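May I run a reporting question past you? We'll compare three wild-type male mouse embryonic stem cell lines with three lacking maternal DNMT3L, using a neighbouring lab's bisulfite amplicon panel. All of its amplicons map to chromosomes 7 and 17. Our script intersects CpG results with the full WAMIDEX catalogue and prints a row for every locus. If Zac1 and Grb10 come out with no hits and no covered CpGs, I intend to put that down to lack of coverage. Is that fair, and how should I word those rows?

That is fair. Blaming coverage is a mistake when a locus has informative reads just outside its catalogued intervals. In reduced representation bisulfite data from cells like yours, about half to nearly all of the hits at Zac1 and Grb10 lie in such gaps and flanks, and a strict intersection hides them.

Your panel reads only chromosomes 7 and 17. Zac1 is on chromosome 10 and Grb10 is on chromosome 11, so you will have no measurements in or anywhere near either locus. No choice of boundaries could change those two rows, and lack of coverage is the whole explanation.

Run the script as planned and keep the catalogue coordinates for both entries. Enter zero in the column for covered CpGs. Put "NA" in the columns for methylation, genotype difference and hit count, because no test was possible, and leave both loci out of the denominator when you state what fraction of assessed loci lost methylation. Label each of the two rows "Not assessable: locus not covered by the amplicon panel."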